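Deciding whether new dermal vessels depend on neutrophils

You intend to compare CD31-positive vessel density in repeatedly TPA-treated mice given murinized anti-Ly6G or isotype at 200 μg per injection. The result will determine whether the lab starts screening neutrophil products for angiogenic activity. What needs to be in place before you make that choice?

Likely problem: Showing that neutrophils have vanished leaves the validation incomplete. In this model the antibody also drives up blood monocyte numbers. Additional monocytes could conceivably create a vascular difference or cover one up.

Diagnosis: Enumerate both cell types, using a neutrophil gate that omits Ly6G. Sample blood 24 hours after each injection, and add counting beads to digested skin at harvest. Compare numbers with inflamed isotype animals, since percentages shift whenever neutrophils disappear. Full depletion with closely matched monocyte numbers needs no correction.

Fix: If either compartment gains monocytes, repeat with the less efficient rat 1A8 and its own control. Inject 200 μg intraperitoneally at each of four TPA treatments over two weeks. Check that monocytes hold steady and that skin remains substantially depleted at harvest, as an anti-rat response can blunt the antibody. Residual neutrophils weaken a negative finding, so weigh both experiments together.

Decision: If the regimens conflict or the repeat fails its checks, turn to genetic neutropenia with the same counts. If vessel density falls under both validated regimens, start the screen.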